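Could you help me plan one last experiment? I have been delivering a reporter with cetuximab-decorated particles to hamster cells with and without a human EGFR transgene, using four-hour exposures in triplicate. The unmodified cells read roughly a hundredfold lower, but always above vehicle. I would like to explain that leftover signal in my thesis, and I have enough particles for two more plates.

Use them to test whether the leftover is blockable. Your unmodified cells may display hamster EGFR that cetuximab recognizes, despite its inability to bind mouse EGFR.

On the first plate, titrate free cetuximab around 80 µg/mL, starting an hour before exposure and continuing throughout. On the second, give both lines vehicle, particles, particles plus the plateau dose, and particles plus isotype antibody. After blank subtraction, each line's blocked reading is its background. A cetuximab-specific fall in unmodified cells suggests hamster EGFR, although that explanation remains tentative without knockdown.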